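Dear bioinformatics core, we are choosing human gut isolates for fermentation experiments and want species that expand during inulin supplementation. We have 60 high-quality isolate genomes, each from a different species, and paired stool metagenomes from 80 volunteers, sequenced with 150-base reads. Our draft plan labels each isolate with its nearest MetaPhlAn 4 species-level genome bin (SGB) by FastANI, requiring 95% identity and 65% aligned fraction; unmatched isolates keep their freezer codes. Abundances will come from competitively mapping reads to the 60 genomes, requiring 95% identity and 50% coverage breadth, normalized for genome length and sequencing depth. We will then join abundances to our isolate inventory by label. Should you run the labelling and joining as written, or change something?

I first want to trace what the SGB label actually does here. If abundances came from MetaPhlAn profiles, I would care whether the nearest genome by FastANI identified the same bin that its marker genes detect, since a mismatch could give an isolate another organism's response. But these abundances come from mapping to the isolate genomes themselves. The label just carries each measurement back to the genome that produced it, so even an imperfect name leads to the right tube.

Could the join lose or merge anything? The 95% identity and 65% aligned fraction thresholds are reasonable for species assignment with high-quality genomes, and unmatched isolates keep their freezer codes, so they stay in the table. Two isolates could in principle share a nearest SGB, but these are 60 different species, and both would have to fall within 95% of one representative. That needs an unusually close pair, and it would be plainly visible as a repeated name in a 60-row inventory. I don't see grounds for redesigning around it.

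I also wonder about reads from relatives missing from the reference. Competition only separates the genomes supplied, so conserved regions can attract some foreign reads. Still, 95% identity over 150 bases excludes most distant matches, and 50% breadth stops a few shared genes or mobile elements from establishing presence. Rare species may fall below detection, but neither limitation originates in the labels or would be helped by changing them.

Length and depth normalization give relative abundances that can be compared within each volunteer. That suits choosing candidate species, whose isolates will then have their inulin use tested directly in fermentation.

I would run the labelling and joining as written. I am confident in that, because the abundances and the inventory refer to the same 60 genomes and take their labels from the same assignment.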